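Dear Tomas,

About thirty residues at a protein's tail can decide whether a yeast interaction test succeeds. People remove this membrane-spanning end because the test reports from the nucleus, and real partners can then vanish, possibly because the tail positioned them or supplied the contact.

Sugar-binding assays hold a related surprise. The same sugar can attract a protein when attached to one carrier and appear inert on another, perhaps through poorer access. Both results depend on surroundings that seemed incidental.

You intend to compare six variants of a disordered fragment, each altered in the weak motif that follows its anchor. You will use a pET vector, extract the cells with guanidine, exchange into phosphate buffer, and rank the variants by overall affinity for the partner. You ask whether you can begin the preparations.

Your equivalent of the tail or carrier is probably some local folding that allows the two motifs to bind at once. Guanidine may erase it while sparing anchor binding. Your variants would then look too alike, and you might call important residues dispensable. The resemblance is in the pattern only, since you have removed no sequence and have no carrier to swap.

Please revise the extraction. A fragment that looks disordered can need a conformation that buffer exchange fails to restore, although we know this from just one pair of proteins. Purify the wild type and all variants natively, with cold lysozyme lysis and no denaturant or heating. Then rank them by displacement of a probe specific to the weak motif's pocket, because overall affinity can hide most of a loss there.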